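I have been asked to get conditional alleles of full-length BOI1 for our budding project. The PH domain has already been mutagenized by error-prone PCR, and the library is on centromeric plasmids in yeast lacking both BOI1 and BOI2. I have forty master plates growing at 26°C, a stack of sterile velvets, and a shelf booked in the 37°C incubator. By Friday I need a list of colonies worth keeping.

I need a 35°C shelf too. Mutants altered near this domain's lipid pocket can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 enough to compensate. Comparing only 26°C with 37°C, I would discard them as healthy, and no retest would bring them back. So I will replicate every master to 26, 35, and 37°C, score after two days, and keep colonies that grow cool but fail on either warm plate. Reversal is known from only a few alleles, so I will repeat any I see, with thermometers beside the plates.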